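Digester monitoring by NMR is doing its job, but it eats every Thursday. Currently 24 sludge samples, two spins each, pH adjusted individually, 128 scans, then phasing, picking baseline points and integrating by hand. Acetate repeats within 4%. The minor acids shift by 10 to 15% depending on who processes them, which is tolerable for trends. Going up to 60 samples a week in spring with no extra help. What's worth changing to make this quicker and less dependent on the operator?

Automate the processing first, since that is where both the operator differences and much of your time come from. Use one script for phasing, baseline correction, referencing and quantification. Fixed integrals will do for acetate, but fit the minor acids as constrained multiplets, because small peaks are very sensitive to baseline choices. Your spectrometer software or Mnova can batch process, and Chenomx is useful if overlap is severe.

If overlaid baselines fan apart at 1 to 5 ppm, leftover macromolecules may be inflating the small integrals. Try having the script subtract the lowest value within a fixed window around each point. This may not suit sludge, and narrow windows erode peaks, so tune the width against a few aliquots passed through rinsed 3 kDa filters.

Next, replace individual pH adjustment with one stock containing phosphate buffer, D2O and your internal standard. Start at about 200 mM final phosphate, pH 7.4. That is far enough above the acids' pKa values that modest pH differences barely move them, but try it on your most alkaline sludge. Also test a single spin of 10 to 15 minutes at about 15,000 g.

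Keep 128 scans if an autosampler can run overnight. If you load by hand, try 64, which halves acquisition time for about 30% less signal to noise. Leave the relaxation delay alone, as shortening it can bias concentrations.

Before spring, run the script on a few weeks of old spectra, then prepare one batch both ways. Aim to keep acetate within 4% and bring the minor acids below 10%. Include a frozen pooled aliquot in every run, and inspect only spectra flagged for poor linewidth or fit.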